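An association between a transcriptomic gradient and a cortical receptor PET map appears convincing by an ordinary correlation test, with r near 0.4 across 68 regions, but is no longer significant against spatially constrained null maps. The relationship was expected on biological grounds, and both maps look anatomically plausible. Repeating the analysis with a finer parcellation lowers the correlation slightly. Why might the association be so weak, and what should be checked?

The likeliest explanation is that both maps are smooth, so your 68 regions amount to far fewer independent observations. An r of 0.4 is respectable for mRNA against PET, but unrelated smooth maps often reach it by chance. The biology may still be real, although this comparison doesn't establish it. A slight drop with finer parcels is expected because each is noisier.

I would check these in order:

- Both maps may follow the sensorimotor to association axis. Plot the scatter by network, then control for that axis and repeat the spatial test to see whether anything specific remains.
- The gradient may be a poor proxy for the receptor. Try the receptor's own gene, remembering that trafficking and axonal transport separate protein from mRNA.
- Noise may weaken the correlation. Check agreement across donors, tracer specificity and partial volume effects. With Allen data, try the left hemisphere alone, since only two of six donors have right-sided samples.
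- The null may be poorly matched. Compare spins with variogram-matched surrogates, using about 10,000 of each, and report both.
- If the gradient came from partial least squares of expression against position in cortex alone, try fitting on the whole brain and then taking the cortical scores. Contrasts between structures can help define axes that run through cortex. This may not help for receptor maps, so spatially test and report both versions.

Look first at the null distribution: if its central 95% spans roughly ±0.45, only strong associations were detectable. If the checks change nothing, report a moderate correlation that doesn't exceed spatial expectation, and seek independent support from another tracer or autoradiography.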